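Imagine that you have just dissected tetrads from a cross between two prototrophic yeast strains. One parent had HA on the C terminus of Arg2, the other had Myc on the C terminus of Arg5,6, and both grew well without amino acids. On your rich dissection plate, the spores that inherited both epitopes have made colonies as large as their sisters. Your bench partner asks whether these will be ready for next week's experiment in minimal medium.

Tell your partner to expect an arginine requirement until you show otherwise. Each tag can be harmless while the pair stops growth, and your rich plate would hide that. Yes, Arg5,6 is cut in two, and the half that binds Arg2 should carry no tag. That does not protect the combination.

Wash untagged, single-tagged and double-tagged cells, then spot tenfold dilutions on minimal agar with and without 1 mM arginine. If only the doubles need arginine, change a tag and retest. The evidence comes from one background, and even deleting SAM5 changes which pair fails, so test every genotype.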